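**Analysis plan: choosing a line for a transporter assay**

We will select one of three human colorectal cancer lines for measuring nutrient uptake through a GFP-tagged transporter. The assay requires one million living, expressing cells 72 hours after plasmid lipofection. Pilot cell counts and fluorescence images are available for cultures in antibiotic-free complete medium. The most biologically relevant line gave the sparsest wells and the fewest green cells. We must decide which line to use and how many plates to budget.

We will rank the lines only after testing lipofection with caspases inhibited. Ranking them from the pilot could eliminate our preferred line because of preventable apoptosis, which can remove over half of a sensitive culture despite gentle medium. Blocking it can raise both survival and the expressing fraction.

1. We will dissolve the pan-caspase inhibitor Q-VD-OPh at 50 mM in DMSO. Stock volume equals final concentration × well volume ÷ stock concentration, so 100 µM in 500 µL requires 1 µL.
2. Each line will have triplicate transfections at 0, 10, 30 and 100 µM, all adjusted to 0.2% DMSO, alongside untransfected wells.
3. The inhibitor will enter the complete medium 20 minutes before the complexes and remain for 48 hours, including in replacement medium. This is the essential change from the pilot.
4. At 48 hours, we will wash twice and supply ordinary medium, counting the cells removed so that their loss is recorded. Parallel wells will be harvested to check for reduced PARP cleavage.
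5. At 72 hours, we will pool floating and attached cells and measure cell number, dye exclusion and GFP.
6. Yield will equal total cells × viable fraction × GFP-positive fraction among viable cells. For each line, we will retain the lowest dose giving the full benefit.
7. We will divide one million by the mean yield per well, round up, and allow for handling losses. We will choose the most relevant line whose plate requirement is practical.

The supporting evidence covers few cell lines, so the budget will rest on our own yields. We expect smaller gains where toxicity is low or death does not involve caspases. Because rescued cells may remain stressed, uptake controls will receive the same treatment, and these cultures will not be used to investigate caspase-dependent processes.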